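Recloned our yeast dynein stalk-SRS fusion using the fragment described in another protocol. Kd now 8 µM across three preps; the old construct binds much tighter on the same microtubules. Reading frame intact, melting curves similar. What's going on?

Most likely the new fragment boundaries changed the register of the stalk's coiled coil. SRS holds the two helices in a fixed alignment, and shifting one by about a helical turn can weaken binding roughly tenfold or more. A Kd of 8 µM is plausible for a weak register. Both versions can be in frame and well folded, which fits your melting curves, and three consistent preps argue against a bad batch.

I would work through it in this order:

1. Align the old and new protein sequences at both SRS junctions. Count the residues in each stalk helix, from the junction to the conserved proline beside the binding domain. The difference between the two lengths is what matters, and a change of three or four residues is the classic sign. In yeast, Dyn1 3019 to 3309 gives the tighter alpha register (85:82), while 3015 to 3309 gives the weak beta register (89:82), even if the protocol calls it 85:82. If yours has shifted, restore both old junctions exactly, including any residues from cloning sites.

2. If the register matches, compare everything else that changed. Look for a different stalk length, linker or tag, or a substitution in the binding domain. A flexible linker can stop SRS from enforcing the register, while a basic or dimerizing tag could have made the old construct bind more tightly. Revert any differences one at a time.

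3. If the proteins are equivalent, compare them in the same buffer. Salt carried over from the new stocks could weaken binding consistently. Exchange both, spin out aggregates, and run pelleting assays together with about 0.5 to 1 µM fusion and 0 to 30 µM polymerized tubulin, so that the weaker curve approaches saturation.

If the old plasmid's map is uncertain, sequence the whole plasmid before ordering primers. The safest fallback is to move its entire fusion coding region into the new vector. Keep the new clone too, since a confirmed weak-register version makes a useful control.

If you need full strong binding, lock 3019 to 3309 with a K3077C/A3250C disulfide and keep conditions non-reducing. If you can spare the native stalk, grafting 3097 to 3220 directly onto SRS's own coiled coil also gives tight binding. Check either against your old construct by pelleting.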